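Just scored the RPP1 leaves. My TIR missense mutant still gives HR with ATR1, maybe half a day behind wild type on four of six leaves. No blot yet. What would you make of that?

Your mutant is still functional in this assay, and it may be mildly weakened, but I wouldn't call that yet. Half a day on four of six leaves is within the usual scatter of agroinfiltration. Assuming this is a 35S construct, though, overexpression can make a substantial defect look just like this, so it deserves one more careful round.

The likeliest explanation is ordinary variation in leaf position or culture condition, which should disappear with fresh cultures and swapped positions. Next comes a real reduction in signaling, which should become clearer as you lower the dose. The third possibility is that the mutant accumulates less protein, which the blot will show.

You can separate all three in one experiment. Hold ATR1 at OD600 0.3 and infiltrate each receptor at 0.3, 0.1, 0.03 and 0.01, keeping total OD constant with an empty vector strain. Pair mutant and wild type across the midrib on eight to ten leaves, alternating sides. Include each receptor without ATR1, ATR1 alone and, if you have it, the catalytic glutamate mutant as an inactive reference. Score blind twice daily from about 24 hours. Staggering two sets of plants by twelve hours helps you catch an onset that would otherwise fall overnight.

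Take blot samples at around 24 hours, before any collapse, and include the patches without ATR1. Dying tissue loses protein, which can make the faster construct look less abundant.

If the gap widens at low doses across three runs and the bands match, call it a partial loss of function. If the mutant band is weaker, adjust the ODs until protein levels match and see whether the delay survives. If the two track together throughout, report it as indistinguishable from wild type in this assay. Before calling the change neutral, try it in the TIR fragment without ATR1, provided your allele's wild-type fragment kills on its own. Reduced death there with normal protein would reveal a signaling defect that the full-length assay misses, though the plant might tolerate it. Should it stay borderline, an ion leakage time course will resolve timing better than your eye can, and native-promoter complementation in Arabidopsis is the fallback if the residue matters enough to justify the wait.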